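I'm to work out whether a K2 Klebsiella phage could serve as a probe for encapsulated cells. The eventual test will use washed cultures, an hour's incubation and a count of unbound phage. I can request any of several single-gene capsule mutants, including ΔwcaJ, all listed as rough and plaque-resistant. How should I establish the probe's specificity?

Whichever I request will become my definition of "nothing there", on the strength of a description that measures no amount. Disabled systems often keep some function, and a long or sensitive assay can make it loom large. I remember the supposedly light-blind C450A version of the AsLOV2 sensor. Gene regulators built with it can still switch off under hours of blue light, probably because its pigment reacts by another route.

My long exposure is the hour with phage, and my remnant would be polysaccharide too sparse to make a colony glossy. If phage stuck to it, I'd infer binding to something besides capsule and reject a perfectly specific probe.

Rough, plaque-resistant mutants can indeed hold on to very large polymer, even without wcaJ, and adsorb most phage in an hour, while their apparent twins adsorb next to none. The polymer is only the probable cause, and other labs' results are mixed, so I need my own evidence.

I'll request at least two different mutants and compare them with wild type at equal densities, sampling at 10 and 60 minutes and stopping the parent before it bursts. I'll also extract polysaccharide from about 10⁹ CFU of each for an alcian blue gel, watching above 250 kDa. Only binding without detectable polymer will count against the probe.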